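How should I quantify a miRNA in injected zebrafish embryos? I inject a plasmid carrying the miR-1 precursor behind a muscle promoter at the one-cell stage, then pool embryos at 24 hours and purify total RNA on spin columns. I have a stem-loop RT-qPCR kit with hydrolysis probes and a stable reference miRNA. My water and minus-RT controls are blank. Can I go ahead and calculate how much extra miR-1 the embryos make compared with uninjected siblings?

**Best answer:** Digest the RNA with DNase first, and run an undigested portion alongside it to see how much difference that makes. Your embryos may still hold injected plasmid, and total RNA columns let DNA through. Stem-loop assays can respond to a DNA copy of the precursor, probe or no probe. Blank minus-RT wells offer little comfort, because this response arises mainly during reverse transcription, probably through the enzyme copying DNA.

Here is what I would do for both injected and uninjected pools.

1. Mix 5 µg of RNA with 2 µL of 10× buffer, 40 units of RNase inhibitor and 4 units of RNase-free DNase I, and add water to 20 µL. Prepare a mock tube with water replacing the DNase.
2. Leave both for 60 minutes at 37°C.
3. Bring EDTA to 5 mM as a guard against hydrolysis, give the tubes 10 minutes at 75°C, and chill them.
4. Read the concentrations again and adjust to 2 ng/µL. Put 10 ng, which is 5 µL, into each 15 µL RT reaction.
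5. Run the qPCR and subtract the reference Ct from the miR-1 Ct to get ΔCt. Undigested RNA overstates the level by roughly 2^(ΔCt digested − ΔCt mock).
6. Put pure plasmid through both versions of the protocol. This tells you whether your kit detects it and whether the digest removes it.

Then work out the increase over siblings from the digested samples alone.

The evidence comes from transiently transfected cells and a handful of assays, so your paired tubes are what will tell you whether embryos behave similarly. I would expect little shift in the uninjected fish, since genomic DNA gives a weak signal that matters mainly for scarce miRNAs. If the injected pools also give a ratio indistinguishable from one, you can omit digestion for this assay in such samples.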